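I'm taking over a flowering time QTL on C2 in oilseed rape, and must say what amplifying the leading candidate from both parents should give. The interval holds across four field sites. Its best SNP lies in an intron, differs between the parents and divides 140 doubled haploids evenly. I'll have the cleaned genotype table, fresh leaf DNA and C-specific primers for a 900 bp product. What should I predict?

Most people would ask whether the QTL is just a quirk of one environment, but four sites answer that. My prediction leans on something less tested, which is that two signal classes mean two versions of one sequence. Wherever a detector has a near twin of its target available, the classes could instead mean "target present" and "only the twin left". Both pairs of states would be inherited in the same proportions.

For this SNP the twin is the A homoeologue, which the probe would probably read if C were gone. The cleaned table wouldn't warn me, because strictly C-specific probes would have been removed for missing data. I therefore expect two 900 bp bands if both parents have the segment, and a band from just one if the other has lost it. I can't put odds on that. I would, though, be tempted to blame an empty lane on primer mismatch, and so miss a loss that could involve dozens of candidates.

My answer will be that even this clean, evenly segregating SNP could lie within DNA that one parent lacks, and that presence comes before allele comparison. I'll get the raw calls and line them up along C2. Scattered failures would suggest poor DNA or probe mismatches. Consecutive failures in one parent and the same 70 or so lines would suggest a loss, whatever my SNP says.

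Next I'll make primers that fit both homoeologues and enclose positions where they differ. Each parent should yield a product for Sanger sequencing, with A-only peaks if C is missing. Only if both show double peaks at those positions will I predict two C alleles to compare.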